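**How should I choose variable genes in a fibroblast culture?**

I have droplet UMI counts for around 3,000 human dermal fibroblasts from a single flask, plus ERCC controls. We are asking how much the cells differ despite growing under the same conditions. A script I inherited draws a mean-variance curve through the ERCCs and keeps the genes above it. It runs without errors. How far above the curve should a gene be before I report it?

**Accepted answer**

Replace the curve before choosing a threshold. Your script assumes that ERCCs and cellular transcripts have the same technical noise. Yet with no biological variation present, ERCCs in droplets can be strongly overdispersed while endogenous genes stay almost Poisson, given each droplet's total. The reason is unsettled, and the gap changes between datasets.

Under variance = μ + φμ², where μ is mean count, the baseline is 1 + φμ times the Poisson value. An unwarranted φ of 0.1 therefore triples it for a gene averaging twenty UMIs, and real variation disappears beneath it.

Fitting your fibroblast genes won't rescue this, because even cultured cells differ biologically. With raw counts, unequal totals N also contribute var(N)/mean(N)² to φ.

**Delete the spike-in rows**, and then calculate the following for each gene across your n cells, with no log transform:

```
N_i   = total endogenous UMIs in cell i
k_i   = this gene's UMIs in cell i
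X_i   = k_i / N_i
M     = sum(k_i) / sum(N_i)
V     = sum(N_i * (X_i - M)^2) / (n - 1)
score = V / M
```

The technical expectation is simply V = M. You need no extra term for zeros.

For your threshold, generate many artificial matrices from Poisson(N_i × M) and score them identically. At each possible cutoff, divide the average number of simulated genes passing by the number of real genes passing. Pick a cutoff where this estimated false discovery rate is acceptable. Highly expressed hits should also beat roughly 1 + 0.01μ, which allows for slight residual noise.

Not every lab finds such clean Poisson behaviour, so plot log V against log M yourself. Low-expression genes should follow the diagonal, as should nearly all genes in an RNA-only run. In cells, a growing excess at high expression is expected and should not be fitted away. Look at effect sizes, and remember that lysis differences can also raise a score.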